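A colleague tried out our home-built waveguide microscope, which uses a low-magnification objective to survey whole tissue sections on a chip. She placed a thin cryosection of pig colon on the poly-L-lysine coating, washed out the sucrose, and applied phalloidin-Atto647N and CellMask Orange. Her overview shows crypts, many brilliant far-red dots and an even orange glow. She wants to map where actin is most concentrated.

Those dots are probably staining artifacts and should stay off the map. Whatever the objective, the chip illuminates its own surface most strongly, and phalloidin paired with CellMask leaves deposits there. Replacing Atto647N with Atto565 will not help. She should stain neighboring sections on separate chips, one with each reagent, and map the phalloidin-only section. The evidence is qualitative, so she should confirm that the dots disappear at unchanged settings. The orange glow is probably chip-bound CellMask, which she can bleach through the waveguide until it levels off before recording.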